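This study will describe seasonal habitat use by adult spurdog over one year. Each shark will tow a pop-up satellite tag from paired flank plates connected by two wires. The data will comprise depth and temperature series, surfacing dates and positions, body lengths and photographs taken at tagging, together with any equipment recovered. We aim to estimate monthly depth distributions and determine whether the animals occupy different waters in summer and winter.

**Attachment requirement.** Comparing all seasons depends chiefly on front-wire placement. Wires confined to the thin muscle near the fin's rear can migrate out after roughly six to seven months, and no analysis can restore the missing season. Plates will therefore sit far enough forward for the front wire to traverse the cartilage at the first dorsal spine's base. Prior dissection of a size-matched carcass will establish a path avoiding the hard spine and vertebral column. Both wires will be placed with hollow needles, the rear one running parallel through muscle. Taggers will record whether they felt the firmer cartilage.

**Retention analysis.** We will classify each deployment as completed, shed, recaptured, ended by sensor failure, released at constant depth (possible death) or unknown. Silent tags will count as unknown. Early surfacing with plates and harness attached will be scored as probable pull-through, and recaptured sharks will be examined for wire migration.

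**Reporting.** Monthly depth distributions will state how many sharks contributed. We will judge retention at twelve months, since holding for six does not validate a year. Evidence for this anchor is sparse and confined to large pregnant females, so retention will also be reported by sex and length.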